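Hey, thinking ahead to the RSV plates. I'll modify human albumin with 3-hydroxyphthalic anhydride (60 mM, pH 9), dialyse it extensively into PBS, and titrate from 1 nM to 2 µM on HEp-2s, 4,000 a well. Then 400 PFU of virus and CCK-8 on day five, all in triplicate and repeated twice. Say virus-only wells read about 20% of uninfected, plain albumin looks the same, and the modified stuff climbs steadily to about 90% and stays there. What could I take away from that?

Picture a HEp-2 cell in one of your wells. It meets the modified albumin, then virus at roughly 0.1 PFU per cell, so most cells escape the first round. Over five days, progeny virus spreads and the monolayer fuses and dies. To give you a strong CCK-8 signal, that cell and its descendants must still be there and metabolising at the end.

It also spends those days bathed in a strongly anionic protein, so I'd consider whether the preparation harms it. But your top dose is only about 0.13 mg/mL, leftover anhydride hydrolyses quickly, and extensive dialysis removes the resulting acid. More decisively, toxicity would lower the signal, whereas yours rises to 90% and holds. To fake that by making cells too sick to support virus, the preparation would have to leave their dye reduction almost normal across the plateau. That is unlikely, although a little toxicity could hide in the last 10%.

Could the cell instead be reducing more dye without being protected? You would need about a 4.5-fold boost from the survivors, or substantial direct dye reduction by the protein. Acylating lysines doesn't create a reducing agent, and plain albumin does nothing. Uninfected wells may be confluent by day five, which could flatter the plateau somewhat, but that can't create the rescue. An uninfected row with modified albumin would give you a formal toxicity figure.

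You could conclude that the modification gives albumin real, dose-dependent protection against RSV-induced cell loss, most likely by inhibiting infection, with no substantial toxicity apparent over the protective range. The plateau recovers about 88% of the lost signal, and you can fit an EC50 at the curve's midpoint, around 55% of uninfected. Blocked attachment or entry is the likeliest mechanism for a polyanion, but you'd need time-of-addition and virus-yield measurements to establish the step and how far replication falls.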